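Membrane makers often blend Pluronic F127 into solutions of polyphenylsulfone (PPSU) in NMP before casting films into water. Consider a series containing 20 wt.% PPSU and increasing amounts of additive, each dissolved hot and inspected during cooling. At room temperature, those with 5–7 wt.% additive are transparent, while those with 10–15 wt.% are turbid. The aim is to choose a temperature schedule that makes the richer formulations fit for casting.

The customary search for a clearing point between the dissolution temperature and ambient fails because it assumes that heat improves miscibility. Here, heat reduces it.

Let Td(c) be the demixing temperature at additive content c. A single phase is stable only when T < Td(c), and Td falls as c increases. The transparent samples therefore have Td above room temperature. By 10–15 wt.%, Td has dropped to roughly 20 °C or lower, leaving two phases from there to the solvent's boiling point. A hold at 40–60 °C misses by at least 20–40 degrees.

Satisfying the inequality thus means going below ambient. After the last heated operation, take the closed vessel to about −16 °C so that its contents homogenize. Since they may gel, let them recover unaided to 20–25 °C before opening. This crosses the boundary again, but separation lags well behind the temperature change. The result is a clear, metastable liquid, which should be cast promptly and never rewarmed.

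The argument supplies no timings, and evidence across polymer grades is lacking. Begin with an overnight chill, and watch sealed aliquots to determine how long clarity lasts.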